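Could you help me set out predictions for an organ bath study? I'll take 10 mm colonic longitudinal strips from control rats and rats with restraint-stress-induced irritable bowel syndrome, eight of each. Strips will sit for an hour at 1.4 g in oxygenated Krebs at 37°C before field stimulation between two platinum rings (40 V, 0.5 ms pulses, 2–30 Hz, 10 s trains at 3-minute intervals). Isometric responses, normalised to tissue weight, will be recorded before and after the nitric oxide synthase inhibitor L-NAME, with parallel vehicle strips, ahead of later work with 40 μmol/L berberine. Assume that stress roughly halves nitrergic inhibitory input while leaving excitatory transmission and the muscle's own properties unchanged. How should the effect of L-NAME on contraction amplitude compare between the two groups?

The transducer records net force, which during field stimulation reflects cholinergic and tachykinin excitation opposed by nitric oxide and other inhibitory transmitters. L-NAME removes the nitrergic brake, so the resulting increase in contraction reflects how strong that brake was.

Direct electrical excitation of muscle could also produce force and would dilute the neural contribution. To obscure the comparison, it would have to supply much of the response. Smooth muscle has a long membrane time constant and generally needs considerably longer pulses than 0.5 ms, so these settings should act mainly through nerves. Tetrodotoxin at the end of a run would confirm this.

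L-NAME may also raise resting tone or alter the rebound contraction after a train. Measuring amplitude during stimulation from the immediately preceding baseline, and scoring rebound separately, should keep these effects from obscuring the comparison. If nitrergic input were absent, L-NAME strips would simply track vehicle strips. If stress had no effect on that input, both groups would increase equally.

Under the stated assumption, L-NAME should increase contraction amplitude in both groups, but more in controls. Stressed strips should start with larger weight-normalised contractions, and the groups should converge on similar amplitudes after L-NAME because excitation and muscle properties are unchanged. The vehicle-corrected increase in stressed strips should be roughly half that in controls, although force need not scale linearly with nitric oxide. The contrast should be clearest at frequencies that recruit nitrergic nerves without bringing contraction to its ceiling.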